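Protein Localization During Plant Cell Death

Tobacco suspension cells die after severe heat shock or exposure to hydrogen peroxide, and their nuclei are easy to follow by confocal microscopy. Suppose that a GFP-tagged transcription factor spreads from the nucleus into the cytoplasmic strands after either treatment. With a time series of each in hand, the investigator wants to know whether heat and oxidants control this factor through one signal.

Matching images need not reflect matching causes, since one lethal stress may release a protein selectively while another releases many. Before proposing a common signal, tag a similarly sized nuclear relative in the same way, choosing one unlikely to share the regulation. Image both under each stress before cells rupture. Divide integrated cytoplasmic intensity by cytoplasmic plus nuclear intensity, after background subtraction, and compare with untreated replicates. Where the factor moves alone, report selectivity against that relative. Where both move, report release that is not specific to the factor. A verdict for heat does not cover peroxide.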